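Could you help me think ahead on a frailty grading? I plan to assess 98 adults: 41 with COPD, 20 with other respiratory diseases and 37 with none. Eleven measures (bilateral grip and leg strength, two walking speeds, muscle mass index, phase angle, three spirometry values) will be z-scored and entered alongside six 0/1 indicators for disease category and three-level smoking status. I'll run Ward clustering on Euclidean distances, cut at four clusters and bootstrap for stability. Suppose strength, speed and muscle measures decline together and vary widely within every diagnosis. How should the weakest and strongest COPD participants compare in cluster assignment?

The thing to weigh is whether the disease and smoking indicators could hold COPD participants together regardless of function. Left as 0/1, a different diagnosis adds 2 to a squared distance and a different smoking status adds 2, so the labels contribute 4 at most. The eleven z-scores contribute about 22 for an average pair. Eight of them decline together, so a weak and a strong person roughly three standard deviations apart would differ by about 72 on those alone. Labels and shared poor spirometry may shift borderline cases, but cannot bridge that gap. The weakest and strongest COPD participants should land in different clusters, each alongside people of broadly similar physical function.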